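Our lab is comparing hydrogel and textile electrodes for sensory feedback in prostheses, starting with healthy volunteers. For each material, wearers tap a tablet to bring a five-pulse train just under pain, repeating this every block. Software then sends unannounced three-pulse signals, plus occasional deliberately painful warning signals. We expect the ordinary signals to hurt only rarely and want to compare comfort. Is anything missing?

Check that expectation first, because most ordinary signals could hurt. Levels people choose themselves can feel worse when delivered unannounced, by enough to cancel both your margin and the shorter train. Pilot each material with the full automatic sequence, warnings included, and count painful reports. If they are frequent, lower the target or try two pulses, then retest, as the necessary reduction is unknown. Readjusting every block leaves this bias in place. Log ratings beside currents, and if both increase, suspect overcorrection before concluding that wearers are getting comfortable.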